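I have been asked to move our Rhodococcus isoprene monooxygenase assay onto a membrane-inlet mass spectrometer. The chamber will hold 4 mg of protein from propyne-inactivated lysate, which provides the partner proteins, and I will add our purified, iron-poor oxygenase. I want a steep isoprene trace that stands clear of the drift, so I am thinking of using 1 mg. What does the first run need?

With lysate providing the partners, extra iron-poor oxygenase can make this reaction slower. About 0.1 mg per mg of lysate protein brings back the uninhibited rate, whereas my intended 0.25 does not. I would be flattening the trace I wanted to steepen, and might then blame the protein. For this chamber, the better starting amount is 0.4 mg. The peak could lie to either side, so I will run 0, 0.1, 0.4 and 1 mg in duplicate, with lysate and total volume fixed, and build the assay around 0.4 mg unless another dose does better.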